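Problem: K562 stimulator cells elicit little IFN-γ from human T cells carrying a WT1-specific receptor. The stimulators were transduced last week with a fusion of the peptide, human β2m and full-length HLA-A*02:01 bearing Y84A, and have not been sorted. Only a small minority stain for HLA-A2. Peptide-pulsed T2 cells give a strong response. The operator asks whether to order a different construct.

Keep the construct and enrich the expressing cells. A redesign deserves early consideration when an HLA-A2/H-2Kb chimera is paired with mouse β2m and Y84A or a disulfide trap, because those combinations can go completely unrecognized. Here, both the entire heavy chain and β2m are human. Y84A is conventional in that setting, and the scarcity of positive cells is the simplest explanation for weak stimulation.

1. Sort the HLA-A2-positive cells, expand them and confirm that expression persists.
2. Prepare an irrelevant-peptide line with similar staining, so that background can be measured fairly.
3. Repeat the coculture at several effector-to-target ratios, retaining pulsed T2 cells as the positive control.
4. Assay neat supernatant as well as dilutions, so that a modest response is not missed.

Accept the line if it stimulates reproducibly above its matched control. Investigate the insert and this particular epitope's presentation only if well-expressing cells still perform poorly. Whether the receptor detects naturally processed WT1 requires a separate test on cells expressing the protein.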